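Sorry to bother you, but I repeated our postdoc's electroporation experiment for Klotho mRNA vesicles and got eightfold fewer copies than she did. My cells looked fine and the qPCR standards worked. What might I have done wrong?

My best bet is a difference in collection timing or pulse delivery, since healthy cells can simply mean little plasmid got in. Check these in order:

1. Compare wash and harvest times with hers. If this is plasmid nanoelectroporation, vesicle mRNA can peak around 8 hours and then fall while the cells still express well, so a late medium change discards the best vesicles. Timing may differ in your system, so test any medium you normally pour off.
2. Run RT-qPCR on the producer cells. If expression is low, match her plasmid stock, buffer, cell density and pulse settings, and check electrode contact.
3. Re-extract one of her preps beside yours with an RNA spike-in. Good standards don't rule out extraction or reverse transcription losses, so replace those reagents if both read low.

Include DNase treatment and no-RT controls, because leftover plasmid could have inflated her number. If nothing stands out, split one flask and run it side by side with her.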